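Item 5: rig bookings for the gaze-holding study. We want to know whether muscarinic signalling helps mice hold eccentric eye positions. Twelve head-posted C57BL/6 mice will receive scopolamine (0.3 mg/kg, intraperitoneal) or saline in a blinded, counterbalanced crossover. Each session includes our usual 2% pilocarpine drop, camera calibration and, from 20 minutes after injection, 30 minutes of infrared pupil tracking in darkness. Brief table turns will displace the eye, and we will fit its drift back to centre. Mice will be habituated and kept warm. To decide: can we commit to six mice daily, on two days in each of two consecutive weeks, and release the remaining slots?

The pilocarpine drop is there to keep the pupil small enough to track in darkness, and it works through muscarinic receptors on the iris sphincter. Scopolamine blocks those receptors, and an intraperitoneal dose reaches the eye. A strong local dose of agonist may hold out, but there is a substantial risk that the pupil dilates in just the sessions you care about.

Imagine that the scopolamine sessions show faster drift back to centre. That could be weaker gaze holding. It could also come from a large pupil being clipped by the eyelids, so that its estimated centre moves differently from the eye, particularly at eccentric positions. A pupil that widens after calibration would also change the conversion from image position to angle. A constant scale error would largely spare the fitted time constant, but a changing or position-dependent one would not. If you instead saw no difference, noisy fits and discarded frames could have hidden an effect, and you might have no usable drug traces at all.

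Counterbalancing handles order, a week between sessions should be ample for washout, and habituation and warmth limit stress and cooling. None of these touches an artefact that follows the drug itself, and visibly larger pupils would also unblind the operator. Simply adding more pilocarpine is unattractive, because absorbed agonist could act on the system you are testing.

Six mice a day is plausible if the tracking works, but released slots may be hard to recover if it does not. Hold them for now, and first run two or three mice under both treatments with the exact drop, timing and darkness, checking pupil size, edge visibility and calibration stability through the full 30 minutes. If tracking under scopolamine matches saline, commit to the four days, allowing washout, and release the rest. If it fails, keep the slots to establish tracking that does not depend on the pupil, such as a corneal marker, before starting the crossover.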